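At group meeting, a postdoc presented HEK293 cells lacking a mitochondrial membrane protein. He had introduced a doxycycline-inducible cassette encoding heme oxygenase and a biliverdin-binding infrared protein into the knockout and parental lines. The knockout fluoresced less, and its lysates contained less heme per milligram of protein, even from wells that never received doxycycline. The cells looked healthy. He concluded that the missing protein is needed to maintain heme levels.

The missing comparison is probably in his freezer: the two lines as they were before receiving the cassette. Untreated wells cannot replace them. Basal expression may supply enough oxygenase to alter heme balance differently in each line, and a lysate assay would faithfully confirm that altered state. Healthy cells can hide such an effect, which could even invert the difference.

He should culture the original pair alongside the cassette lines with and without doxycycline. Medium, harvest time and serum lot must match, since serum supplies heme. For each condition, he should divide knockout heme by parental heme, both measured chemically per milligram of protein. His conclusion stands only if the cassette-free ratio is convincingly below one by both pyridine hemochrome and porphyrin fluorescence. The latter needs an unheated blank subtracted to remove existing protoporphyrin.

Subtracting the log of the cassette-free ratio from the log of each cassette ratio estimates the interaction, and independent experiments provide its confidence interval. He should also blot untreated cells for the introduced oxygenase. The limited evidence for reversal comes from bacteria, so his interpretation may yet prove right.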